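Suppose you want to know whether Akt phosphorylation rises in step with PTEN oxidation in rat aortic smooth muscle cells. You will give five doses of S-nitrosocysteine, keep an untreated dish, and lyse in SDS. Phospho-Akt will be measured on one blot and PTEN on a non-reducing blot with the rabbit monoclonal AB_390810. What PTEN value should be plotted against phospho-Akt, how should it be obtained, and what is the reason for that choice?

**1. Why not plot oxidized/(oxidized + reduced)?**

That ratio assumes equal detection of both forms. With these cells, this oxidant and this antibody, oxidized PTEN is poorly detected, so the ratio underestimates oxidation by an unknown amount. Akt could seem to respond while PTEN appeared barely touched.

**2. How well is the reason known?**

The protein is still present and reversibly oxidized, because DTT restores the faded reduced band. Ascorbate, which reduces S-nitrosothiols, does not, which points to a disulfide. Why the oxidized form is hard to detect is unsettled. Its epitope may be masked, or it may form complexes that smear or transfer poorly. The procedure works either way.

**3. How do you obtain the value to plot?**

Split every lysate, including the untreated one, into three aliquots. Give them no reductant, 20 mM ascorbate or 20 mM DTT, and shake for 30 minutes at 25°C. Quench with non-reducing sample buffer containing 100 mM maleimide. Blot equal loads on one gel and inspect whole lanes.

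Normalize to total protein, never to summed PTEN, which shrinks as protein escapes detection. From the no-reductant lanes, calculate:

Loss = 1 − (normalized reduced band, treated)/(normalized reduced band, untreated).

This is an index of oxidation, not a calibrated fraction. Check that DTT returns every dose to the control level. If it does not, look for protein loss, irreversible oxidation or incomplete reduction. Trust a negative ascorbate result only after confirming that the treatment reduces a known S-nitrosothiol. Because thiols are unblocked at lysis, this recipe cannot show that the bond formed in the cell. If you alkylate at lysis, remove the excess before reducing.

Finally, compare the summed no-reductant bands with the DTT signal. A match at every dose would justify the ratio. With the expected shortfall and restoration by DTT, plot phospho-Akt against loss of reduced PTEN.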